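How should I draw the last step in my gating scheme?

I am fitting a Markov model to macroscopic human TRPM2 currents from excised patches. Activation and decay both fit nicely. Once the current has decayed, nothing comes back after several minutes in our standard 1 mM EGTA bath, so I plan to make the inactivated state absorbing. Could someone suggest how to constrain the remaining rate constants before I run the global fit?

Best answer: Don't fix that exit rate at zero yet. Your bath contains about 1 nM free Ca²⁺, and the inactivated human channel seems to hold Ca²⁺ so tightly that this prevents visible recovery. Repeat the wash with 10 mM CDTA at pH 7.1, without Mg²⁺ or ADP ribose, to reach low picomolar levels. Expect some current to return. The evidence is only qualitative, so give one patch EGTA and then CDTA for equal times. If only CDTA works, include a Ca²⁺-dependent exit, with rate ≈ k₀/(1 + [Ca²⁺]/K), fitting the Ca²⁺-free rate k₀ and apparent dissociation constant K only if your data constrain them.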